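When a protein preparation does something, is the protein responsible? Kidney fucosidase, used to detect fucose on sugar chains, can help digest chains that have none. A trace of a second enzyme probably removes their protective end sugar, and fucose is overcounted.

Likewise, dairy preparations of the milk protein lactoferrin can inhibit yeasts far better than pure, intact material with similar iron binding, probably because they include more potent fragments. Each time, a minor ingredient's apparent work is assigned to the major one.

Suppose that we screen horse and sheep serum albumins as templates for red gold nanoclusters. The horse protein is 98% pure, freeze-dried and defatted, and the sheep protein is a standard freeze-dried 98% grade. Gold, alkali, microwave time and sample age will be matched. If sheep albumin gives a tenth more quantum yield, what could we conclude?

The candidates were purified differently, so their minor ingredients could decide the ranking.

| Case | Gets the credit | Possible contributor |
|---|---|---|
| Sugar digest | Fucosidase | Second enzyme |
| Yeast inhibition | Intact lactoferrin | Fragments |
| Brighter clusters | Sheep albumin | Bound fatty acids |

We could say only that one product beats the other. Horse albumin may be unfairly rejected, although the effect needs testing in these species.

The grounds for suspicion come from bovine albumin, whose bound fatty acids modestly raise cluster yield. There, the best grade as supplied is ≥98% and not defatted, and six palmitic acids per defatted protein give about a quarter more, even when added just after synthesis. Obtain both candidates defatted, split each fresh batch, and add 0, 1, 2 and 6 equivalents with ethanol held constant. Rank the species at equal dose and age.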